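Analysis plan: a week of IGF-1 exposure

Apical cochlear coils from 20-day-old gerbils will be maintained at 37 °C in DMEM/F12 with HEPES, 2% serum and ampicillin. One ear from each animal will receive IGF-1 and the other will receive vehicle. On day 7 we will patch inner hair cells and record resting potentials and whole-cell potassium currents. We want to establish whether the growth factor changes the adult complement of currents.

The usual analysis treats vehicle cells as normal adults, but by day 7 they will have regressed. Although recordable for at least eight days, they lose fast BK current by about day 5 and regain the immature inward rectifier I_K1, roughly 100 pA by day 8. The medium's 1.1 mM calcium closes most resting transducer channels, withdrawing the depolarisation that sustains maturity.

We will therefore add IGF-1 and vehicle arms with about 2.2 mM HEDTA, verifying free calcium near 40 µM, to preserve more BK current. Every arm will be compared with acute tissue and its same-day control.

BK will be measured near −25 mV, 0.7–1 ms after stepping from −84 mV. Subtracting this from the 160 ms current gives the delayed rectifier. I_K1 will be identified as inward current activating during hyperpolarising steps from −64 mV, without fitting leak at very negative voltages. Resting potential will not count as evidence of maturity, since it may barely change.

These timings rest on few cells, so we will also sample controls on day 4.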